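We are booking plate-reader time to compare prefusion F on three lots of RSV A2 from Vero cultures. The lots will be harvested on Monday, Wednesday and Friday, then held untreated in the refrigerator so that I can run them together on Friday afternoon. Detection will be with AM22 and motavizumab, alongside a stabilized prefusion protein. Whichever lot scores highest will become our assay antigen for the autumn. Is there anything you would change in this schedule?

Your lots will be four days, two days and a few hours old when measured. Friday's will probably win on age alone, because prefusion F drops steeply within a day at 4 °C and is largely gone by the third. The winner would then decay too.

Instead, assay each lot as it is collected. Match harvest times, beginning near 60 hours after infection, and scrape and clarify cold without sonicating. Put the standard on every plate, with a capture antibody that leaves both epitopes free. Within each detector's linear range, find the standard concentration and sample dilution factor giving equal absorbance, and multiply them. Rank lots by the AM22 product divided by the motavizumab product, checking total F as well.

Fix each lot immediately, as later treatment restores nothing. Give it 12–24 hours at room temperature in a formaldehyde concentration central to your own tested window. About 0.05% is a starting point from a single laboratory, so pilot a series with an untreated control first. After dialysis into 550 mM sodium chloride, store at −80 °C. Establish inactivation separately and retest during autumn.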